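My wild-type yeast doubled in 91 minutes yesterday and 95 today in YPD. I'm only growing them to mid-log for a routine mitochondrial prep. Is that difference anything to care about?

No, 91 and 95 minutes are both normal for wild-type yeast in YPD at 30 °C. A difference of about 4% is easily explained by OD measurement error or small changes in temperature, aeration or medium, and it won't affect your prep.

Go ahead and harvest at your usual OD rather than at a fixed time. Over ten doublings, the slower rate would only delay you by about 40 minutes, so take a reading an hour or so before you expect to spin. Dilute the sample to read below about 0.5, since dense cultures read falsely low.

I'd only check the incubator and medium if doubling times stayed near two hours.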